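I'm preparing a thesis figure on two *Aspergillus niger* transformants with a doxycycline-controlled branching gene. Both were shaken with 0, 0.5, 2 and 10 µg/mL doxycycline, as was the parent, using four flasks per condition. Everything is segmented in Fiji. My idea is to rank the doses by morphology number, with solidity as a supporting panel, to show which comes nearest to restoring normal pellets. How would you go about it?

A quick version of that figure could declare a helpful dose useless in one panel and harmful in the other. When healthy hyphae re-emerge over only part of a stunted pellet, its perimeter becomes jagged and solidity declines. Morphology number roughly equals (solidity/aspect ratio)^1.5, so that decline can erase the credit for becoming rounder.

For each transformant, I would proceed as follows.

1. Draw individual dose curves for diameter, area, aspect ratio, solidity and morphology number, overlaying the parent.
2. Add a curve for 100 × pellet area / total fungal area, leaving out mats.
3. Inspect pellet rims wherever the curves disagree. Establish whether you are seeing regrowth, damage or a poor Fiji mask. The regrowth account comes from looking at mutants of just one gene, so yours may differ.
4. Base the ranking on how far diameter, aspect ratio and pelleted percentage remain from the equally dosed parent, using flask-level intervals. Add solidity only if inspection shows that it reflects recovery.

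State ties and persisting defects in your legend.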